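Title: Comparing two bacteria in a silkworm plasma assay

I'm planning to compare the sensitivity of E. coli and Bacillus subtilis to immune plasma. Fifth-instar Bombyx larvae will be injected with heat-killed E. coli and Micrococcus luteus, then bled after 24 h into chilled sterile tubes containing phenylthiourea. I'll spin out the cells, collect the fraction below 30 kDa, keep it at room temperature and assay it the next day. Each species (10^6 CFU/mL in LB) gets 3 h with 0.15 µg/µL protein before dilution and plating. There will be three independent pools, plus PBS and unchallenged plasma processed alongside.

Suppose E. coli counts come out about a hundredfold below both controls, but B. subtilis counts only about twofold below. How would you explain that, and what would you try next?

Let's follow a peptide first. The injected bacteria prompt the fat body to secrete cecropins, moricin, gloverins and other defence molecules, many of which pass a 30 kDa filter. We then leave them overnight at room temperature, where proteases could attack them. But the cells and most large enzymes have gone, phenylthiourea has suppressed melanisation, and a hundredfold effect shows that plenty of activity survived. Any phenylthiourea carried through is also in our unchallenged control.

Now we become the bacteria. As E. coli, we meet cationic peptides that bind our lipopolysaccharide and breach our membranes, potentially within minutes. As B. subtilis, we have a thick wall whose teichoic acids can trap peptides, and we can reduce its attraction for them by adding D-alanine. Could we instead be sitting out the assay as spores, or digesting the peptides? Spores would need to make up a large share of the inoculum, and secreted proteases accumulate mainly in stationary phase. Neither is likely to dominate in a freshly diluted exponential culture, though an old culture would deserve a check.

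Meanwhile, our untreated neighbours spend three hours dividing in LB. At 37°C, E. coli could manage roughly six or seven doublings, so a hundredfold gap could reflect arrested growth as well as killing. B. subtilis would have to be barely growing in its controls for complete arrest to look like only twofold, which is unlikely in aerated LB.

So we would read this as induced activity that is much more effective against E. coli at this dose, most plausibly from cecropins and related peptides meeting different envelopes. Next, we would run a concentration series on washed exponential cells, plating at zero, one and three hours to separate killing from inhibition. Protease treatment of the fraction would test whether peptides are responsible, and a B. subtilis dlt mutant would test the wall explanation.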